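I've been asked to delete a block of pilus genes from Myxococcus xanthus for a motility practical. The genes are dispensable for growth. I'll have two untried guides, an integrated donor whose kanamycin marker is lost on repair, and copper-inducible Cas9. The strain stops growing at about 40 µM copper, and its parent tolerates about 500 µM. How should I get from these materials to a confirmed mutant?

A lethal deletion is the obvious fear, but the cells can grow without these genes.

What bothers me is that one input level will have to serve candidates of unknown strength. If I set it where only the best respond, the others will seem dead. Screens for β-lactamase inhibitors have this trouble: weak producers can look inactive at the customary penicillin dose, probably because the remaining enzyme still protects the indicator bacteria, yet show up with tenfold more.

My equivalent would be choosing 25 µM copper because it permits growth. That probably supplies too little Cas9 for a middling guide, and I could throw away two usable constructs.

But 40 µM limits continuous growth, and editing only requires cells to survive about one generation of induction and then recover. I'll grow them for 48 hours with selection and no inducer, wash, and give 200 µM for four hours without kanamycin, alongside uninduced and mildly induced controls. After five to seven days in inducer-free soft agar, I'll patch about 300 colonies per guide and confirm the sensitive ones by PCR and sequencing. Rescue isn't guaranteed, but I won't reject either guide until it has had that pulse.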